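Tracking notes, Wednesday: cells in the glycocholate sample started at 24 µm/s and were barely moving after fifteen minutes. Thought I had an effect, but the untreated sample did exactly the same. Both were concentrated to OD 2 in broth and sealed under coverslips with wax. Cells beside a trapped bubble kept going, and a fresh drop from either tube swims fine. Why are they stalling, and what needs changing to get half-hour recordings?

My cells are almost certainly running out of oxygen. At OD 2 in broth they quickly use up what is sealed under the coverslip, and the proton motive force driving the motors falls. That explains why cells beside the bubble keep going and fresh drops swim. These recordings don't yet tell me anything about glycocholate.

Next time I'll dilute to about OD 0.05, which also means fewer crossing tracks, and use a chamber made with double-sided tape, leaving an air space beside the sample. If I don't need growth, I'll wash gently into motility buffer (10 mM potassium phosphate, 0.1 mM EDTA and 10 mM lactate, pH 7), spinning at about 1,500 g and avoiding vortexing to spare the flagella.

First I'll run untreated cells alone, checking speed and the fraction swimming every five minutes at a fixed distance from the air. Once both hold steady for thirty minutes, I can add the glycocholate comparison. If they still fade, I'll switch to a gas-permeable dish or PDMS chamber, kept humid.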